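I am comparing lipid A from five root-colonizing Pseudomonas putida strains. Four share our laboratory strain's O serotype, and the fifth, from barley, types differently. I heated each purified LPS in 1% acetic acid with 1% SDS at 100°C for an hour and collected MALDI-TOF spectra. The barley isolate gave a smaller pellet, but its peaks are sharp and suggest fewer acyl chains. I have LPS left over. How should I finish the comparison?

Reporting fewer acyl chains now could mean describing only the fraction that came free. Conditions that cleave several strains can fail on a relative, and uncleaved LPS barely registers in MALDI-TOF. How often this happens is unknown, and serotype is only a warning, so check all five.

Silver-stain an SDS-PAGE gel carrying equal amounts of hydrolyzed and untreated LPS, a tenfold dilution of the untreated material, and a strain known to cleave. A remaining O-antigen ladder fainter than the dilution means roughly 90% cleavage or better.

Wherever the ladder persists, run a time course at 100°C in 2% acetic acid and 2% SDS, sampling hourly for four hours. Move to 4% of each if needed. Prepare each strain with the gentlest treatment that clears its ladder.

Confirm any escalated result on an independent LPS preparation, using 1 M acetic acid at 100°C for 1.5 to 4 hours. Acid itself can remove acyl chains, phosphate and aminoarabinose, so also compare an easily cleaved strain under both standard and stronger conditions. Report each strain's treatment.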